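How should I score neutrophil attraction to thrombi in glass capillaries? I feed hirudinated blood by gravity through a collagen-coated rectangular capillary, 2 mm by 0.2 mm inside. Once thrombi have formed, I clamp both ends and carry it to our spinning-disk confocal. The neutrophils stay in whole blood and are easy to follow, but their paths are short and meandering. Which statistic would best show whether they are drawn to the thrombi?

Bring the reservoir to the microscope and leave the clamps open. Standing blood is not enough: without flow, neutrophils slow and lose their upstream bias, as they do after a buffer wash. No statistic will recover it. The likely cue is a plume trailing from each thrombus while it recruits platelets.

Adjust the reservoir height for a wall shear of 100 s⁻¹. Flow equals shear × width × height²/6, which is about 80 µL/min for you. Check this by weighing the outflow, and hold the pressure head steady. Half an hour takes 2.4 mL plus dead volume.

Use a 0.2 mg/mL fibrillar collagen coating and blood drawn within three hours, containing 1 µM DiOC6 and 2 µg/mL Hoechst. Start imaging at minute ten and continue for twenty minutes under flow.

Then score crawling cells for speed, step direction and distance to the current thrombus edge. Compare each donor's distances against the same number of randomly positioned tracks with matching lengths and speeds. Keep one clamped capillary as a negative control, because the size of this effect is not well established.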